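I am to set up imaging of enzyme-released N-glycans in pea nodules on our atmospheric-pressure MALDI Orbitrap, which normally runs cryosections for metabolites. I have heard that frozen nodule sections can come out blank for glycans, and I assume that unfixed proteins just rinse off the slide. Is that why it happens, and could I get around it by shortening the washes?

The effect itself is clear enough in soybean: fresh-frozen nodules give no identifiable N-glycans, while formalin-fixed, paraffin-embedded ones give dozens. My explanation is shakier than I made it sound. Glycoproteins could be rinsing off for lack of crosslinks, but dehydration could also be hiding the glycans from the enzyme, or a procedure built for paraffin could just suit cryosections badly. Shorter washes would be a bet on one of three stories, and I can't count on a different analyzer to rescue the preparation.

I'll take the route that works in soybean, although a well-tuned frozen protocol might equal it. The nodules can be snap-frozen at harvest, provided I then fix them intact in 10% formalin for 24 hours. I'll rinse, dehydrate, clear and embed in paraffin at 60°C, cut at 7 µm onto conductive slides, dewax and rehydrate.

Antigen retrieval is 30 minutes of steaming in citraconic buffer at about pH 3. I must remember to move the slides straight to the desiccator, with no exchange into water. Then I'll spray PNGase H+ (variant Dj) at 105 U/mL and 25 µL/min for 15 passes, incubate in a humid chamber for two hours at 37°C, apply matrix and image. That pairing recovers more compositions than PNGase F with the exchange, and about double the core-fucosylated ones. The enzyme prefers about pH 2.6, so I imagine the leftover acid helps.

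Labs don't all get the same result, and pea need not follow soybean. My first session will therefore hold matched frozen and paraffin sections, all treated from one batch of enzyme, plus a paraffin slide that does get the water exchange. I'll compare how many glycans appear on the tissue and where they sit. The main harvest goes into paraffin unless the frozen sections hold their own.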